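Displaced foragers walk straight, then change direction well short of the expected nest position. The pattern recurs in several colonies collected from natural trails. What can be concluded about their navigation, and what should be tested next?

If the straight runs point along the predicted home bearing on unfamiliar ground, the ants have a compass and are probably using path integration. The early turn doesn't yet show that they underestimate distance, because it may not mark the end of homing.

The likeliest explanation is that they run off only part of their home vector before searching, as ants that normally rely on trails or familiar views often do. Alternatively, they may be replaying a bend in their natural route, which Veromessor pergandei can do without pheromone or familiar views, probably by path integration. They may also be reacting to handling or the edge of the test surface.

Start by recording several minutes of each path beyond the turn and mapping the original trails. Loops centred near the turn indicate search, whereas a second straight leg with a shared heading (use a Rayleigh test for each trail) suggests route memory if the two runs match successive homeward legs of that colony's trail. Judge this by bearing rather than distance, because the turn can come well before the bend. Turns clustered at one spot regardless of release point implicate the arena.

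Next, train ants along straight routes of two or three lengths and along a dogleg, testing about 20 per condition across several colonies. Searching from a consistent fraction of the home distance supports partial use of the vector, while turning onto the dogleg's next bearing supports route memory. Include ants caught at the nest entrance, which have no vector left, to reveal any directed movement from other cues.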